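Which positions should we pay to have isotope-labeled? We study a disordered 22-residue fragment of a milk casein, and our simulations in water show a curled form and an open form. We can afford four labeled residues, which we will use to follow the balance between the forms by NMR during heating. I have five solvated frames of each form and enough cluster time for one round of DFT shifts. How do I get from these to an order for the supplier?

Your order depends on which nuclei distinguish the forms, so calculate their shifts in continuum solvent with every water removed. Keeping the hydration shell improves absolute amide proton shifts, but each frame freezes a different water arrangement that the spectrometer would average out. With five frames, that scatter can hide most of the positions worth buying. The continuum's constant offset cancels between forms.

Relax each peptide with PM7 inside its frozen first shell, then delete the waters. Run UCBShift-X and SPARTA+ first, since they can separate conformations at least as well as DFT. Then calculate GIAO shifts with ωB97X-D3/cc-pVDZ and COSMO (ε = 78.4).

Score every nucleus, whatever its atom type, using S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a form. Buy labels for residues whose nuclei exceed 3.29 by several methods. Be wary of amides that trade water for an internal hydrogen bond, because their errors may not cancel.

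Experience varies between labs, so before ordering, rerun a few residues with waters and compare the scatter.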